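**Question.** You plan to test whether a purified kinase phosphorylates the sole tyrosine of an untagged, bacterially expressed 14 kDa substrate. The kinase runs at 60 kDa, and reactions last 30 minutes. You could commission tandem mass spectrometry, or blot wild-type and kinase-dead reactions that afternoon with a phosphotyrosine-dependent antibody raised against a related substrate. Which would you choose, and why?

**Model answer.** The blot assigns a site using a control that prevents phosphorylation everywhere. This misleads when the band contains other phosphotyrosines that the antibody could bind. That is probably why phospho-HIPK2 (Tyr361) antibody detects bacterial DYRK1A even without its supposed target, Tyr321.

This substrate, however, has no second tyrosine, and any on the kinase migrate far away. A phosphotyrosine signal at 14 kDa can come from only one residue.

Choose the blot. Load equal amounts of substrate, and assign a band that appears only with active kinase to that tyrosine.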